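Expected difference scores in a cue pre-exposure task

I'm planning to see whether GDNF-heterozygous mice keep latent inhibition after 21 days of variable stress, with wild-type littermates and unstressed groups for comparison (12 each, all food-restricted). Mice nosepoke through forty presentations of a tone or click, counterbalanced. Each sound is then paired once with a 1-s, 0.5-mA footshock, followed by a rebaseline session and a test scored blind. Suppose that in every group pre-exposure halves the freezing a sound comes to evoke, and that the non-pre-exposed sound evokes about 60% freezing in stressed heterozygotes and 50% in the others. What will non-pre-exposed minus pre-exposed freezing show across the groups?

Halving 50% freezing leaves 25% for the pre-exposed sound, while halving 60% leaves 30%.

The higher freezing in stressed heterozygotes could reflect a stronger reaction to the shock, so it is worth asking whether that could make latent inhibition appear lost. To do so, it would have to push both responses towards the ceiling and squeeze the gap between them. At 60% and 30%, there is ample room above both. Each mouse also receives the same shock with both sounds, and a proportional rise in fear widens the absolute gap. The ratio of pre-exposed to non-pre-exposed freezing remains 0.5 in every group, so the slightly larger gap would not mean stronger latent inhibition either.

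The difference score will therefore be positive in all four groups: about 30 percentage points in stressed heterozygotes, and about 25 in unstressed heterozygotes and both wild-type groups. That five-point gap may well be lost in the variation among 12 mice per group. All groups, including the stressed heterozygotes, will show intact latent inhibition.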